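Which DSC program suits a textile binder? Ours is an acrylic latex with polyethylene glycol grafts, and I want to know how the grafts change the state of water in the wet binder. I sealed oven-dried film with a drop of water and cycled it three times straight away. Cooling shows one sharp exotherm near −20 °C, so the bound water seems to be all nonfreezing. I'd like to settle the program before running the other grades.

Give the dry, preweighed film a week under excess deionized water, and only then seal it in a pan. Cycling with a fresh drop can leave the colder peak absent and total bound water as much as half too low, probably because penetration is slow. Your single exotherm therefore doesn't yet show that the bound water is all nonfreezing.

Follow the mass of extra pieces each day. Grafted films like yours may keep swelling beyond ten days, in which case you should compare all grades at one stated soak time. Shorter soaks and long hot holds are unvalidated, so check either against week-soaked material.

For the program, use 5 °C/min between −60 and 60 °C, going up, down and up before the cooling run you quantify. Integrate the free-water peak and everything between about −40 and −50 °C, where hydrophilic components can split the signal. Convert heats to masses with a stated crystallization enthalpy. Water loaded minus free water is total bound water, and the colder signal gives its freezing share. If that signal is still missing, extend the soak before reporting zero.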